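Picture a well coated with a trace of damaged DNA. Purified repair enzyme processes it briskly, but crude nuclear extract does worse the more you add, probably because other proteins cover the DNA. Unrelated decoy DNA restores activity. The general point is that a measurement responds to the target's companions as well as to the target.

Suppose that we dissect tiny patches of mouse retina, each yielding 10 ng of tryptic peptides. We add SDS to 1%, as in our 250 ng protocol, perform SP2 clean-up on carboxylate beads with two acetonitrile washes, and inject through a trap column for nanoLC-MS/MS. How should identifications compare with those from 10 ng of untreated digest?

Again a scarce target comes with an abundant companion. Detergent takes the place of the extra proteins, although it would interfere differently, by spoiling chromatography and ionisation. I would predict a much shorter list, which we might blame on the dissection.

The size of the loss has to be learned from experience. Plant digests tolerate 5% SDS at 250 ng, but lose roughly three quarters of their identifications with 1% at 10 ng. What helps at that scale is polyethylene glycol, which probably limits adsorption and can more than repay the clean-up losses. So replace the SDS with 0.01–0.1% of an equal mixture of PEG 200, 400, 600, 3000, 4000 and 8000, added before the beads. Since retina may differ, first test both ends of that range in triplicate against additive-free SP2 and untreated digest.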